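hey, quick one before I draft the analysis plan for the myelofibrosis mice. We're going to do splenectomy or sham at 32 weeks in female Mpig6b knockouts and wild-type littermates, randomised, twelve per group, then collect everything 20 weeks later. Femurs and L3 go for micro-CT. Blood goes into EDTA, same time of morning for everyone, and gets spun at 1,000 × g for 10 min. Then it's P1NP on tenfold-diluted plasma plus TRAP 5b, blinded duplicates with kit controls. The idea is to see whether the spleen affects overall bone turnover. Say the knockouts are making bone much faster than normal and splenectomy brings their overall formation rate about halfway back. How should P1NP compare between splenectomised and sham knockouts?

P1NP is the propeptide released when type I procollagen is processed, so its plasma level reflects collagen synthesis throughout the body, balanced against clearance, mainly by liver endothelium. Pooling across the skeleton could hide a change confined to the vertebrae, but you are asking about overall formation and supposing that it falls substantially, so pooling suits the question.

The more specific concern is that P1NP need not come from osteoblasts. These knockouts have myelofibrosis, and fibrotic marrow or spleen could contribute, so splenectomy might shift P1NP even with bone formation unchanged. To erase your expected fall, though, fibrotic collagen production would have to rise after surgery by about as much as bone collagen production drops. Reticulin is rich in type III collagen, and the mass of matrix laid down in fibrosis is probably small beside that from a skeleton forming bone much faster than normal. Removing a fibrotic spleen would, if anything, add to the fall. Surgical wound healing should be long finished by 20 weeks.

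Your spin will also leave some platelets in the plasma, and platelet number and size may differ with genotype and splenectomy. However, platelets are not a meaningful source of P1NP, and tenfold dilution reduces matrix interference, so this is unlikely to move the result. EDTA plasma is suitable for the usual rodent P1NP assay.

P1NP should therefore be lower in splenectomised knockouts than in sham knockouts, while remaining above wild type, with roughly half the excess removed. For illustration, if sham knockouts run at three times wild type, expect about twice wild type after splenectomy, a fall of a third. Make that knockout comparison your planned contrast, with the genotype-by-surgery interaction testing whether the effect differs from that in wild types.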